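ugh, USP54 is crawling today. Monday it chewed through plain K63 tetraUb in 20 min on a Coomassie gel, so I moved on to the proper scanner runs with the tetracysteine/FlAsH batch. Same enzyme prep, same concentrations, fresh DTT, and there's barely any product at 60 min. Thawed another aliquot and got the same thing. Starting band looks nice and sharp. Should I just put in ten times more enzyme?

No, FlAsH impairs USP54, so the label is the likeliest cause, especially since that's what changed and two enzyme aliquots agree. Ten times more enzyme might give you product, but the rates would still understate its activity.

Switch to a single C-terminal cysteine on the proximal ubiquitin, labeled with TAMRA maleimide, even if that means rebuilding the chains. Check that they're cut like plain chains before changing the enzyme concentration. Meanwhile, Coomassie densitometry on plain tetraUb will give you usable rates if you take several points within the first ten minutes.

FlAsH binds closely spaced thiols, so it might attack USP54's catalytic cysteine or structural zinc sites, but that's unproven. It's also unclear whether free or bound dye is responsible, so cleanup may not help. Less likely causes are leftover ethanedithiol, which binds zinc, interference from the tag, or a difference in linkage or ubiquitin mutations. A sharp starting band excludes none of these.

To check, run three reactions today under Monday's conditions: plain tetraUb, FlAsH tetraUb, and both together. Sample at 0, 20 and 60 minutes, scan the gel, then stain it with Coomassie. If you have tagged chain that never saw dye, make that a fourth.

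If the plain chain stalls only in the mixture, the batch is inhibitory. Test for carryover by adding filtrate from a 3 kDa concentrator to a plain reaction. If that inhibits, you can try gel filtration or two desalting spins into EDTA-free buffer, but trust the batch only if fresh enzyme then cuts it as fast as plain chain.

If the plain chain is cut in the mixture while the fluorescent one survives, the substrate itself is at fault. Cleavage of the undyed tagged chain would implicate the bound dye. Otherwise, check the construct and test the linkage with AMSH. If even plain chain alone fails, remake the buffer and check the enzyme dilution.

Do compare the scan with the stain, because only products carrying the tag will glow, and DTT or hot reducing sample buffer can strip FlAsH. Use unheated samples with TCEP in the loading buffer.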